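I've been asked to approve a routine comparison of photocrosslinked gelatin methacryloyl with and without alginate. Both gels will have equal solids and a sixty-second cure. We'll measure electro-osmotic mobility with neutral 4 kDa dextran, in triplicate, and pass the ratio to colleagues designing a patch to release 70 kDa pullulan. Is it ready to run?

The number will be measured on something small and used for something large. That assumes both networks discriminate by size equally, yet an additive can rearrange pores as well as add charge.

If alginate loosens this network, pullulan might benefit much more than our little dextran does. The patch team would underestimate the gain and release their dose too quickly.

I know that in enzyme-crosslinked gelatin, bigger neutral tracers can move more slowly, and that adding polyacrylate can turn the trend around. The mechanism is unconfirmed, other groups' results are mixed, and our chemistry differs, so I can only suspect it here.

I'll approve the plan once 10 and 70 kDa dextrans are added, in triplicate in both gels. For each gel I'll divide large-tracer mobility by small-tracer mobility. If those quotients agree within error, one ratio will serve. Otherwise the patch team gets the ratio measured at 70 kDa.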